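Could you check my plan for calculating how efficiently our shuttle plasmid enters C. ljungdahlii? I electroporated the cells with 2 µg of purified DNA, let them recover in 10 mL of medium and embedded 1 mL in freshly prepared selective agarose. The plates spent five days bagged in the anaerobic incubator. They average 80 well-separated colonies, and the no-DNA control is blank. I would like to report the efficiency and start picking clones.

Dividing 80 colonies by 2 µg would understate your efficiency tenfold, because each plate received only a tenth of the recovery culture.

Fresh, bagged plates are a concern when an E. coli donor has to deliver the plasmid by RK2 conjugation. Moisture lowers transfer there, probably by reducing contact between the partners. Your DNA entered by electroporation before plating, so there is no mating to protect and no reason to change your plates.

Go ahead with the ordinary calculation. Multiply 80 by ten to get 800 transformants in the whole culture, then divide by 2 µg to get 400 per µg. State the recovery time, since any cell division during recovery raises the count. Plates from one pulse measure only plating variation, so use independent electroporations if you want an error estimate for the procedure.

Pick several isolated colonies into selective anaerobic medium. The blank control suggests that selection worked, but confirm that the plasmid is intact by recovering it into E. coli and digesting it. Then freeze the verified clones.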